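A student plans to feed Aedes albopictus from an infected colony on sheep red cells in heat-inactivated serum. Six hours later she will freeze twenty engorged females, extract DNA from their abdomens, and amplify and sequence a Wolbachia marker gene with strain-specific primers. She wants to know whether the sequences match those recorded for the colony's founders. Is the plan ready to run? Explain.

Model answer: A temperature-treated material is replacing a fresh one, which can remove an activity without obvious change. Certain virophages, small viruses dependent on giant ones, reportedly lose infectivity on freezing, for unknown reasons. Likewise, heating the meal can alter this mosquito's gene expression and remove an early rise in Wolbachia transcripts.

Such a loss misleads only if the measurement depends on the lost activity. Expression may well be affected in these females, but the student is reading the DNA sequence of bacteria inherited from their mothers. Six hours of altered transcription cannot change that.

The plan is ready. She should use the usual meal, extract and sequence as intended, and align the results with the founders' records.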